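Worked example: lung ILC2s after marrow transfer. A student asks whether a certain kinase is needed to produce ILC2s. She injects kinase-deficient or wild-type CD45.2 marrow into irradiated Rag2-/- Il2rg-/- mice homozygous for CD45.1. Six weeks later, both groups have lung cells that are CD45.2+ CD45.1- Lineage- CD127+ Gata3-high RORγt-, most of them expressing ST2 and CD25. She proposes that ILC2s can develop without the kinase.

Her reading is sound. Origin becomes doubtful when graft and recipient share a CD45 allele, because this strain can retain immature Gata3-high lung cells of its own. Only some laboratories find them, and staining untransplanted animals shows whether a given colony has them. Here, however, the recipients express only CD45.1, so her CD45.2 gate already excludes every host cell. ST2 and CD25 establish the mature phenotype. She should compare donor ILC2 numbers and frequencies between groups in the usual way and report that the deficient marrow generates ILC2s.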